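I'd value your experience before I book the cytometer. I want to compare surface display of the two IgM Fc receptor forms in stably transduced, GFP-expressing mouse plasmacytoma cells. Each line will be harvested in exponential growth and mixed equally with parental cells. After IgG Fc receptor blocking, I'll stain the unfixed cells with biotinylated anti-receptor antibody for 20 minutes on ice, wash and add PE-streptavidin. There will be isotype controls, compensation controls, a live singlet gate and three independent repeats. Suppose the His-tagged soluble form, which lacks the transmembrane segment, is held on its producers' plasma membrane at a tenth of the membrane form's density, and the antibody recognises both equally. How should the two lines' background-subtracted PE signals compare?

Let's write each signal as antibody bound to receptor plus background, and ask whether anything besides receptor density differs between the lines. They share a host cell, an antibody that sees both forms equally, and the same detection reagent. With similar cell sizes and reagents in excess, those factors cancel.

Could receptor-bearing apoptotic bodies stick to healthy cells and pose as surface receptor? To matter, they would have to supply a good fraction of the weaker signal across the population. Exponentially growing cultures contain few dying cells, and our live singlet gate removes corpses and larger aggregates. Small fragments can get through, but they should give an uneven bright tail with little effect on the median. Fragments transferred after mixing would also mark the GFP-negative parental cells, so we have a check in every tube.

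Next, the soluble form has no transmembrane anchor, so could it wash off or move onto the parental cells? Either would shrink our subtracted signal. But receptor that remains attached through harvesting is likely to survive a short stain on ice, and washing removes most of the free protein that could coat neighbours or compete for antibody. We can confirm that the mixed parental cells look like parental cells stained alone.

Finally, GFP spills into the PE channel, and subtracting GFP-negative cells would not cancel that. It would matter most for the dim line, but our compensation controls and isotype staining of the GFP-positive cells cover it.

So we expect the soluble-form line to give about one tenth of the membrane-form line's background-subtracted PE signal, or about one log lower. We should use linear median intensities from the GFP-positive gates at identical settings, with the bright line on scale. The raw signals will look closer together because both include background. You can go ahead and book the cytometer.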